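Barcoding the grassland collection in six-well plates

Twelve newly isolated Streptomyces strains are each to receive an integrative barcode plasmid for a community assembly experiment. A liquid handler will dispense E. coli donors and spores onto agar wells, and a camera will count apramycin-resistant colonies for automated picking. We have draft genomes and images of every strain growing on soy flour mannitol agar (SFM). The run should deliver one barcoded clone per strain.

A well's colony count reflects the agar and donor as well as the strain. An empty SFM well can therefore come from a readily conjugated isolate, and replicating it will not help. Evidence across strains is sparse, so rank conditions separately for each.

1. Assess seven-day sporulation on SFM, ISP4 and casein starch agar at 30, 35 and 40 °C to find the best spore source. One liter of casein starch agar takes 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, at pH 7.
2. Assign every strain both SFM and casein starch wells in the first run, because this choice can separate success from total failure. Include any better sporulation medium, and supplement all with 10 mM MgCl₂.
3. Cross each medium with ET12567/pUZ8002 and S17-1. The former evades restriction of methylated DNA, while the latter may raise yields tenfold or more where that barrier is absent. Add plasmid-free donor wells, which should stay blank under selection.
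4. Activate spores at 50 °C for ten minutes, then in 37 °C broth for two hours. Dispense 10⁷ or 10⁸ with 10⁷–10⁸ washed donors, testing both because wells are more crowded than dishes.
5. Hold at 30 °C for 14–20 hours, then overlay nalidixic acid to suppress donors and apramycin to select. Check doses per strain, starting from 50 µg/mL each of total well volume.
6. Image for at least ten days with appearance filters off, since added salts can leave exconjugants glossy and sporeless. Transfer these to selective agar lacking added magnesium or calcium.
7. Export counts and exconjugants per recipient colony-forming unit. Choose by count, because the goal is a clone.
8. Repeat failures with unheated, homogenized young mycelium and 60 mM CaCl₂, as calcium can suit mycelium better.
9. Require both junction amplicons and loss of the empty attachment site, since resistance alone does not prove integration.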